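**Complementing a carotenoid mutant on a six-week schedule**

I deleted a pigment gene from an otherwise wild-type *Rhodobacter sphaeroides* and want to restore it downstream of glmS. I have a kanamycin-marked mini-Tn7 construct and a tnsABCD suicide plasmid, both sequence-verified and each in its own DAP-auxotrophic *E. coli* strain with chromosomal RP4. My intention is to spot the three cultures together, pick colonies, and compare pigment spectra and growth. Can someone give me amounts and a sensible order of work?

Change the mating before you start, because those three cultures alone can leave you with empty plates. Add a fourth strain carrying an RP4 helper plasmid such as pEVS104, ideally also DAP-dependent. It looks redundant, but it improves recovery by an unknown mechanism.

Given your schedule, also begin introducing a replicating pBBR1 plasmid that constitutively expresses tnsABCD into your mutant now. Having transposase ready in the recipient raises yields substantially, probably because a suicide plasmid supplies it too briefly.

1. Wash the cultures and adjust each to OD600 3.
2. Combine 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper.
3. Pellet at 4,000 × g, spot on antibiotic-free agar with DAP, and incubate at 30°C. Try both four hours and overnight, with several matings each. These conditions come from *Novosphingobium*, so they may need adjusting.
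4. Resuspend in 1 mL. Spread dilutions and the concentrated remainder on Sistrom's agar with kanamycin and no DAP. Count viable recipients on plates lacking both supplements.
5. Divide resistant CFU by total recipient CFU, correcting for dilution. Multiply that frequency by the recipients you will plate to predict future yields.
6. If you need more colonies, grow the pBBR1-bearing recipient under selection, for example 25 µg/mL spectinomycin if that is its marker, and mate in the transposon.
7. Grow those integrants without selection for 24 hours, isolate colonies, and patch twenty for loss of the plasmid marker. Expect roughly a third to be cured.
8. Confirm the glmS junction by PCR and check expression. Choose a near-consensus σ70 promoter over lac, which is reportedly inactive here.

Insertions are generally stable without antibiotic, but they may slightly slow growth in minimal medium, so compare integrants with their parent. The evidence for both improvements is limited, and a parallel mating without helper will show its value in your hands.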